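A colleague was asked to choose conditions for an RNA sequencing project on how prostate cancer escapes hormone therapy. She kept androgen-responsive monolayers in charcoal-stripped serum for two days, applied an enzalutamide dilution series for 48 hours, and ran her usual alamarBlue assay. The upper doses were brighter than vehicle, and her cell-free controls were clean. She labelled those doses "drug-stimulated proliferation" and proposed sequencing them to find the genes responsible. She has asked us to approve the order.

The order should wait until she knows whether those wells contain more cells. In androgen-deprived monolayers, enzalutamide and abiraterone acetate can raise alamarBlue fluorescence with dose while DNA and ATP remain unchanged or decline a little. The drugs seem to make each cell reduce more dye, so she could spend her budget explaining proliferation that never happened. Her clean controls show only that the drug does not reduce the dye unaided. A linear curve from untreated cells would not settle the matter either.

I recommend that she repeat the experiment as follows.

1. Find the linear range by varying seeding density and dye incubation time, beginning with 3% reagent for two hours.
2. Set up vehicle wells in both complete and stripped serum. Compare the drug with the stripped-serum vehicle, since stripping by itself lowers fluorescence, ATP and DNA.
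3. Retain the cell-free wells containing drug and dye.
4. At every dose, measure DNA, ATP and fluorescence in matched wells, and inspect morphology. This is the essential addition, with DNA or direct counts serving as the primary measure of cell number.
5. Subtract the blanks, convert each readout to a fraction of vehicle, and compute R = relative fluorescence / relative DNA. The percentage by which the dye exaggerates DNA-estimated cell number is 100 × (R − 1).
6. Repeat with independent cultures. If R is consistently greater than one, describe the effect as increased reducing activity per unit DNA. Any claim of cell death needs a dedicated assay.

The enzalutamide evidence is limited to one line in one laboratory, so her own plates must establish whether the bias occurs and how large it is. Cytoplasmic reductases are a possible cause, but that is unproven.

If DNA or counts rise, her proposal has a basis. Otherwise, she should drop the proliferation label and rethink the question before sequencing anything.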